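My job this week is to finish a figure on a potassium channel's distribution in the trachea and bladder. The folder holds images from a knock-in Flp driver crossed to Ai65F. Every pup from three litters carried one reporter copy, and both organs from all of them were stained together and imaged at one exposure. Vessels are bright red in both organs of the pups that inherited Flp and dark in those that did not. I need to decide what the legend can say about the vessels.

These are organs where I would hesitate over red vessels, because Ai65F can produce tdTomato in tracheal, bladder and gut vasculature with no driver present. That explanation is a concern when mice lacking Flp share the signal, or when nobody has looked at the relevant organs in such mice.

Here the pups without Flp have dark vessels in both organs, with the same reporter dose, staining and exposure. The signal depends on the driver, and I can go ahead without breeding more controls.

I will choose representative fields, count labeled vessels per animal, and show the two genotypes side by side. The legend will read, "Tracheal and bladder vessels showed Flp-dependent tdTomato labeling, consistent with current or earlier expression of the channel gene." That is the usual wording for a permanent label. If we later want to claim expression at a particular age, in situ hybridization can address it. The figure makes no claim about unlabeled cells, so I have what I need to assemble it today.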